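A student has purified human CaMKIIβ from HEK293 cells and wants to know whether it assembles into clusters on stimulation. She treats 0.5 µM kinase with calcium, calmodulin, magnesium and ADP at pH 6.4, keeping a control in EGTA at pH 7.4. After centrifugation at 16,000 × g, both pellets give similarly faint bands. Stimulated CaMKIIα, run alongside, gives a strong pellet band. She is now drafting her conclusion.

Writing that β does not cluster would confuse failure to sediment with failure to assemble. A particle travels roughly d = s × a × t, where s is its sedimentation coefficient, a the acceleration and t the time. Lower mass or looser packing reduces s. The α pellet therefore says nothing about whether β clusters travel far enough.

Raising a from 16,000 × g to 100,000 × g increases travel about sixfold in the same time. Free holoenzymes also move farther, but the control measures their contribution. Old aggregates do too, so they must first be removed at the same force.

She should thus pre-clear her stock at 100,000 × g for 45 min, repeat both incubations, and spin equal volumes at 100,000 × g for 30 min, with both spins at 4 °C. She then reports F = pellet/(pellet + supernatant) for each, plus F(induced)/F(control). A ratio reliably above one only at high force suggests small or loose clusters.

That size interpretation is indirect, and the force is not a proven optimum. If her control mostly pellets, she should recheck the stock and reduce t.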